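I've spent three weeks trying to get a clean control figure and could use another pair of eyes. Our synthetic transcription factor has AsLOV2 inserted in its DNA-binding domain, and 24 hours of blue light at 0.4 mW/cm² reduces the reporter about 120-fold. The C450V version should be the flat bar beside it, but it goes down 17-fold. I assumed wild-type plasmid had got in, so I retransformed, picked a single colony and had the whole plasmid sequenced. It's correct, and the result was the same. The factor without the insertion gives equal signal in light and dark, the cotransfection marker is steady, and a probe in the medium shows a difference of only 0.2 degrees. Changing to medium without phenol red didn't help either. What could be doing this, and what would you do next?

Most likely your C450V really is responding to light, and I'd make Q513L next. Removing the cysteine prevents adduct formation, but the flavin still binds and can be photoreduced to the neutral semiquinone, which can trigger similar signalling. Over 24 hours, that could produce substantial repression. Q513L instead disrupts the glutamine that relays flavin changes to the Jα helix. The other candidate is local photodamage, since cysteine-free LOV domains can generate singlet oxygen and inactivate their fusion partner. Your controls argue against contamination, heating and general toxicity.

1. Test Q513L (full-length phototropin numbering) beside wild type and the uninserted factor at your usual dose. It doesn't lock every fusion, as some LOV domains signal without that glutamine. Accept it only if its background-subtracted dark/light ratio is near one and its output resembles wild type in darkness, since a dead protein is flat too.
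2. If it fails, run wild type and C450V at 0.4, 0.1, 0.03 and 0.01 mW/cm², and try pulses, such as 5 seconds per minute. You may find a dose where the mutant is flat and wild type still switches.
3. Blot both after light and dark treatment. Loss or crosslinking of the protein points towards damage, although an intact band doesn't exclude it.
4. To separate the mechanisms, illuminate briefly, return to darkness and follow DNA binding with translation blocked. Recovery favours reversible photoreduction, while lasting loss favours damage.

If neither Q513L nor a lower dose works, use the uninserted factor as your light-insensitive control, which you already have. Keep the C450V result in the figure, labelled as adduct-deficient, and compare absolute signals too, since wild type may be hitting the assay floor.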